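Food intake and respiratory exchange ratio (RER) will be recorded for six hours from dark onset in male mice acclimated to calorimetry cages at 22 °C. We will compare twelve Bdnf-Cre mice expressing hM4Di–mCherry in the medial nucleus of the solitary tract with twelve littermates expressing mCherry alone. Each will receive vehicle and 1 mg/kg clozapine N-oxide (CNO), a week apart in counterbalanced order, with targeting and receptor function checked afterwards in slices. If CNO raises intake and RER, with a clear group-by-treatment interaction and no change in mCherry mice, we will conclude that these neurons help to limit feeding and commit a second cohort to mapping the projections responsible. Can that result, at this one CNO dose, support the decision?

I need to know whether anything besides inhibiting these neurons could produce that interaction. CNO converts partly to clozapine, which can affect activity, feeding and metabolism. But the mCherry littermates get the same dose, so a drug effect alone should appear in them too. The vehicle and injection stress are also shared, as are the fluorescent protein and the procedure used to express it.

hM4Di could signal without ligand or burden the cells. The vehicle sessions would show a resulting baseline shift, and each mouse is its own control, so a constant offset wouldn't explain a CNO response. A week is ample for clearance, and counterbalancing handles order.

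What about the setting? Housing at 22 °C raises a mouse's energy needs, but does so in both groups. Dark onset already drives feeding, which could hide an increase through a ceiling effect. That would trouble me with a null result, but it can't create the positive one. Expression spreading into the area postrema or dorsal motor nucleus of the vagus could mislead me about location, but the targeting check addresses that, and the slice work tests whether the receptor inhibits the cells.

RER should rise when mice eat more of a carbohydrate-containing diet, so I wouldn't count it as independent evidence of metabolic control. The proposed conclusion is only about feeding, though, and intake is measured directly. Nor does that conclusion specify whether the neurons act through satiation, aversion or gut function.

That leaves the single dose. More doses would describe potency and maximum effect, but the claim needs neither. Specificity comes from the response requiring both receptor and ligand, which this design tests at the dose used. Even partial inhibition that raises intake would show that these neurons normally contribute some restraint.

I would take that result as good evidence that these neurons help to limit feeding in male mice under these conditions, and would go ahead with the projection-mapping cohort as planned.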